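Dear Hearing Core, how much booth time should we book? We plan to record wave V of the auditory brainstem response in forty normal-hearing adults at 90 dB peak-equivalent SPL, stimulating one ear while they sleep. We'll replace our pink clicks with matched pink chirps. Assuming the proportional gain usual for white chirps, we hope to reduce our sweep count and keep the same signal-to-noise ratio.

Dear colleagues, muscle noise often wrecks such timetables, but sleeping listeners should produce little.

Your estimate carries a timing benefit over to a different mixture of inputs. When inputs partly share a pathway, spacing them out can have a cost as well, and that cost probably rises with the strength of the one crossing over. Your stimuli favour low frequencies, which at this level cross into the cochlear base. The borrowed gain is likely to be too large, leaving you with short bookings and noisy averages.

Besides aligning the cochlea's responses, a loud chirp weakens the basal ones, probably by separating their on- and off-frequency drives. Pink stimuli suffer more of this than white and gain proportionally no more at the apex, so even wave V benefits only modestly.

Book your full click duration for now. In the first few listeners, record both pink stimuli and measure the chirp-to-click amplitude ratio for wave V. With equal background noise, divide your click sweep count by the square of that ratio. A ratio of 1.1, for example, would save only about a sixth. Shorten the remaining bookings by what your own measurement supports.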